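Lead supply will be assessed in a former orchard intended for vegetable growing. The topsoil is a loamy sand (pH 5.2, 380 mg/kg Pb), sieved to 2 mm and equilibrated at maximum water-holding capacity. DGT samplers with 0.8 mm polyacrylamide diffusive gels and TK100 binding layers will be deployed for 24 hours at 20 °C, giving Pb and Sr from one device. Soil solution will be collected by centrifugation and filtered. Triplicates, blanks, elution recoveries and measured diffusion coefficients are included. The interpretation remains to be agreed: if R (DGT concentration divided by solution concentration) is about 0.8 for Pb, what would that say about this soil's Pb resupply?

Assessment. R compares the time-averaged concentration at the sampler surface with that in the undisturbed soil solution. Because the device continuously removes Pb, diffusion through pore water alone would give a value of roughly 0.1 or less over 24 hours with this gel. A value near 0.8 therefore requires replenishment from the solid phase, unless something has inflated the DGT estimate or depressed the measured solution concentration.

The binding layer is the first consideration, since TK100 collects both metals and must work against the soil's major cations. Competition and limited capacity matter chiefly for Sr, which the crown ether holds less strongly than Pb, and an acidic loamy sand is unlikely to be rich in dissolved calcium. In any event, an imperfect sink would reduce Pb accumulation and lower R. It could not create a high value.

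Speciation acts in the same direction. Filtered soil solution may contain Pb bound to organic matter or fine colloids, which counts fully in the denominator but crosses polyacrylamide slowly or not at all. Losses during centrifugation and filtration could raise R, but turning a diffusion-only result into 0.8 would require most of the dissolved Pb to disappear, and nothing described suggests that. The numerator, however, reflects native supply only if the device adds nothing to the soil. Does it? Alongside its crown ether, TK100 carries an acidic organophosphate that gives up protons as it binds cations. A loamy sand at pH 5.2 has little buffering, so Pb could be released beside the window, and blanks and recoveries would not show it.

Chemistry suggests the direction, but the magnitude is known only from others' work with a few soils: TK100 can read roughly three to ten times higher than Chelex, with acidification the likely but unconfirmed cause. A value of 0.8 thus risks overstating resupply and should be reported as an upper limit. Matching Chelex samplers will be run alongside, and the Pb interpretation will rest on their ratio.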